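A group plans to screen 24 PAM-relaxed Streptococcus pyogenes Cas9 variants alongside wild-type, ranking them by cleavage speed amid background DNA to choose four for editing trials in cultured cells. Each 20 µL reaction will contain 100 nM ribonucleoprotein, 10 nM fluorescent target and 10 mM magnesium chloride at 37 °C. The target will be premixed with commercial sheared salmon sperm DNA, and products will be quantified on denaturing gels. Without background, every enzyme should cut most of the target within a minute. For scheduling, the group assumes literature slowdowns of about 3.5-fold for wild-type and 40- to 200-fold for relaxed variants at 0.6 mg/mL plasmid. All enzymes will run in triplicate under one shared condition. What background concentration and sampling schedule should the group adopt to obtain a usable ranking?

It is tempting to adopt 0.6 mg/mL and schedule around the quoted slowdowns. For an illustrative uninhibited half-time of 15 seconds, wild-type would take 15 × 3.5 ≈ 53 seconds, and variants would range from 15 × 40 = 600 to 15 × 200 = 3,000 seconds, comfortably within two hours.

Magnesium depletion is unlikely to upset this, since 0.6 g/L ÷ 330 g/mol ≈ 1.8 mM phosphate, against 10 mM magnesium. Tenfold enzyme excess removes the need for turnover, and premixing denies the target a head start.

What remains untested is that salmon sperm DNA inhibits like the same mass of plasmid. It has far greater sequence diversity, offering different partial guide matches, along with many ends and possibly single-stranded material that could bind the ribonucleoprotein tightly. It also lacks supercoiling, which could weaken competition. The slowdown could therefore differ greatly. If it is much stronger, the variants would all sit near zero cleavage, and a working wild-type control would lend credibility to a ranking of noise. Longer sampling might not rescue this if enzymes lose activity, whereas a small titration would reveal it before 25 × 3 = 75 reactions are committed.

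The group should therefore set the concentration with a one-afternoon pilot on the actual DNA lot. Test wild-type and two variants, ideally mildly and highly relaxed, at 0, 0.006, 0.02, 0.06, 0.2 and 0.6 mg/mL, sampling at 1, 10 and 60 minutes. Adopt the highest concentration at which the slower variant is about half cut or more by 60 minutes. Then run the screen there, quenching 2 µL into EDTA and formamide at 0, 0.5, 1.5, 4, 10, 25, 60 and 120 minutes, and rank by fitted initial rate.

A concentration below 0.6 mg/mL seems more likely than not, and once it is calibrated, this schedule should very probably separate the faster variants from the rest.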